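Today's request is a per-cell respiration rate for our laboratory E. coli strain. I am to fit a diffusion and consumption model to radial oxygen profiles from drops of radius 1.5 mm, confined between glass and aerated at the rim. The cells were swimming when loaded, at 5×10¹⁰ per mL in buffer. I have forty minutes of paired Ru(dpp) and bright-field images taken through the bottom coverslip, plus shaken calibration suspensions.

The fit depends above all on which pixels I trust. At this density oxygen should penetrate roughly 400 µm, leaving a large interior where cells stall and fall onto the glass. Their scattering darkens the dye, which reads as extra oxygen. A model trying to match that raised centre would probably underestimate respiration. Shaken suspensions have no deposit, so calibrating against them will not rescue it.

I will therefore draw the core's boundary from bright-field at every time point, since it moves, and check under high magnification that the enclosed cells are still. That area gets the label "inferred anoxic" and supplies no data points.

For the motile ring, I will average background-subtracted intensity by distance from the rim and divide by the air value to get F. Then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the oxygen-free value, provided quenching is linear.

I will fit those profiles alone, flagging the dense rim band and leaving the edge concentration free. Before quoting a rate, I want to see oxygen approach zero at the boundary I drew.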